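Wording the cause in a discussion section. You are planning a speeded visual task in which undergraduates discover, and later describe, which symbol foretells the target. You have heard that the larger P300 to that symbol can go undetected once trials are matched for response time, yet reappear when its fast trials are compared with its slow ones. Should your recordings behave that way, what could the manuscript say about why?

Write that the enhancement probably reflects using the symbol to prepare, although merely noticing a symbol known to matter also fits. Labs report differing results, so establish both findings within your own participants first. Thinning the data or adopting a strict whole-scalp test can itself hide an effect. Require, therefore, that equally small unmatched subsets from the same people retain it under the same test. If they do, matching clearly reduces it, and fast trials exceed slow ones, state firmly that your P300 is tied to performance, and cite participants' descriptions for what they knew.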